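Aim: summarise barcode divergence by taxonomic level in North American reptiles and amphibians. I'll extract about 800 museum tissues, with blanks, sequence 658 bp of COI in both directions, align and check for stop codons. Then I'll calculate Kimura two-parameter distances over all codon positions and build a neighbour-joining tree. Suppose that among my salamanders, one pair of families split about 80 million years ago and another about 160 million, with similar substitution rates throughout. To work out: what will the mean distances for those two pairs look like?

Let's start from the clock: twice the time should mean twice the substitutions. We only observe differences, though, so we need to ask how many of these 658 sites are free to change.

COI protein is strongly conserved, leaving most variation at roughly 220 third positions and some first positions. At a rough mitochondrial rate of 0.5 to 1% pairwise divergence per million years, 80 million years gives 0.4 to 0.8 substitutions per site. Concentrated in about a third of the sites, that is already one to two or more hits each. Further changes mostly overwrite earlier ones.

Could Kimura's correction rescue us? It separates transitions from transversions, but assumes equal rates across sites and equal base frequencies. We would be averaging saturated, compositionally biased sites with nearly invariant ones, so it corrects far too little.

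We should therefore expect similar means for both pairs, roughly 20 to 30%, with the older perhaps a few points higher and nowhere near double. Their order could even reverse. We can report these as descriptive barcode distances, but should not read them as relative ages or trust the deep neighbour-joining branches. Plotting distances by codon position will show the plateau, and resolving those ages calls for slower nuclear genes and a model allowing rate variation among sites.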